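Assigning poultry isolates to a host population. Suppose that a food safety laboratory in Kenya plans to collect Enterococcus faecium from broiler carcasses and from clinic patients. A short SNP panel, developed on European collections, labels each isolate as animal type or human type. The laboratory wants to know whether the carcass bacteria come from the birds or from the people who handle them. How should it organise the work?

Host labels arise when a panel's designers find variants that mark a branch rich in one host's isolates. Animal lineages on other branches lack those variants and can be called human by default. This is known for Staphylococcus aureus CC398 in China, where most livestock isolates type as human, largely because they belong to a regional clade outside the classic livestock lineage. For Kenyan enterococci, it is a risk to check.

Begin by running the panel on local isolates taken directly from birds. If many come out human, the label cannot be used on its own to implicate handlers.

The decisive step is a recombination-masked genome tree containing the carcass isolates, the panel's reference lineages, and regional bird and human isolates, including drug-susceptible ones. Map host and gene content onto it. In CC398, an incomplete immune evasion cluster together with tet(L) supports livestock association, but enterococci need their own supporting markers.

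Record each human call as "outside the panel's animal lineage", and assign host association only after seeing which local clade holds the isolate.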